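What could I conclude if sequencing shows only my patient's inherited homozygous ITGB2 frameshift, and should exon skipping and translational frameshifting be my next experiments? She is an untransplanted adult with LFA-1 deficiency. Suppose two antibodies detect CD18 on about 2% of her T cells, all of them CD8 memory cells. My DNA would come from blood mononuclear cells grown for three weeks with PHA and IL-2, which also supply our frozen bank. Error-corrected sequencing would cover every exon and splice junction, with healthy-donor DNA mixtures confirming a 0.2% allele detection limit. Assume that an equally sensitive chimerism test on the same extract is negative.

CD18 on a small population confined to CD8 memory cells is a telling pattern. Two antibodies make a staining artefact unlikely. Exon skipping or translational frameshifting from the inherited allele would more naturally give weak expression across many leukocytes, whereas a discrete memory subset suggests clones carrying a somatic change that restores the reading frame.

Would your sequencing find that change? If 2% of T cells carry one corrected allele, it represents about 1% of their alleles, only five times your detection limit. But the cells you stained and the cells you would sequence differ by three weeks in PHA and IL-2. Chronically stimulated CD8 memory cells often proliferate poorly or die under those conditions while other T cells expand. Restored LFA-1 might instead give them an advantage, but you cannot assume so. Falling just three doublings behind would take 1% to about 0.13%, and if several independent corrections share that 1%, each could disappear more easily still.

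Do the donor mixtures cover this risk? They show that the assay detects a rare allele in extracted DNA, but say nothing about whether the relevant cells survived culture. The chimerism test shares that weakness because it uses the same extract, so rare maternal or transfusion-derived cells are not excluded either. Returning to the frozen bank would repeat the problem.

A negative result would therefore show only that no additional variant reached 0.2% in the cultured population. It would not establish that her CD18-positive cells make the protein from an uncorrected gene, which is the premise of both proposed experiments.

I would hold those experiments, draw fresh blood, and sort CD18-positive and CD18-negative CD8 memory cells without expansion, running your sequencing and chimerism assays on both. A frame-restoring change enriched in the positive cells, on her own genetic background, would indicate somatic reversion, while a foreign genotype would indicate chimerism. If the positive cells are hers and carry only the inherited frameshift, then examine their RNA for exon skipping, with translational frameshifting to follow if the transcripts offer no explanation.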